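After a night in bafilomycin, a protein normally destroyed in lysosomes may be found sitting in the Golgi. The drug is meant to halt digestion, but the pump it inhibits also acidifies the Golgi, and departure probably stalls. Lysosomal delivery is then underestimated. An inhibitor can thus alter the very traffic it was supposed to reveal.

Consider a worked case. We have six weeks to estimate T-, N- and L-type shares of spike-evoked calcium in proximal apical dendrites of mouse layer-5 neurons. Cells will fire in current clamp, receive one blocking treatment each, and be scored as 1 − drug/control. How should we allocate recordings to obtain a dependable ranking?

This score also presumes that events upstream of the block carry on normally. As Golgi exit governs what reaches lysosomes, spike shape governs what enters through every calcium channel. ML218 plus NNC 55-0396 can lower the spike, probably pushing T-type channels up the ranking. N-type block can prolong it through lost BK potassium channel activation, yielding a negative share. Replication would only make these errors more precise.

Because the effects vary between laboratories, reserve recordings to check them. For each treatment, allow eight to ten cells for voltage imaging at the calcium site, at 20 kHz, averaging about four trials. Schedule another group to receive 1 μM iberiotoxin, which blocks BK, before the N-type blocker. Score that group against iberiotoxin alone, and report it separately as applying to a widened spike. Rank only those subtypes whose selective block leaves the local spike intact.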